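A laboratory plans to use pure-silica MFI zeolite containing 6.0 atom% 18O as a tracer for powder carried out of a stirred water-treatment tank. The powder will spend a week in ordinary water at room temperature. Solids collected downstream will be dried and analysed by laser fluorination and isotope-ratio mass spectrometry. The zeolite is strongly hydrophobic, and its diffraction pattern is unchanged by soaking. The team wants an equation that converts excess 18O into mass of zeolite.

The instrument reports the isotope content of all the oxygen in the solid. The obvious calculation divides the measured excess 18O by the excess per milligram of fresh tracer, which assumes that each particle keeps its oxygen.

That assumption fails in liquid water. Although filling these hydrophobic pores takes high pressure, small amounts of water enter anyway, and silicon–oxygen bonds break and re-form. Oxygen is replaced while the lattice keeps its shape, so diffraction cannot reveal the loss.

Let the framework start at isotope fraction x0, in a large excess of water at xw. Suppose a fraction f of its oxygen is replaced. The untouched part contributes (1 − f)x0 and the replaced part contributes f·xw, giving

x = (1 − f)x0 + f·xw.

Rearranging gives

f = (x − x0)/(xw − x0).

Subtracting xw from both sides of the first equation gives

x − xw = (1 − f)(x0 − xw).

Ordinary water is close to natural abundance, so each milligram retains 1 − f of its excess label. Therefore

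true mass = apparent mass/(1 − f).

For MFI stirred for a week, expect f to be roughly a third. With xw at 0.2 atom%, the tracer would fall to about 4 atom%, and the uncorrected mass would be about a third too low.

That estimate rests on few preparations and infers loss from uptake, so measure your own value:

1. Analyse dry starting powder to obtain x0.
2. Stir a small portion in tank water, matching the planned duration and agitation.
3. Dry it exactly as you will dry the collected solids, and measure x.
4. Calculate f and correct the masses.
5. Repeat for other contact times. Do not scale linearly, because exchange can level off within about a week.

Keep the calibration stock dry, and remeasure any of it that gets wet.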